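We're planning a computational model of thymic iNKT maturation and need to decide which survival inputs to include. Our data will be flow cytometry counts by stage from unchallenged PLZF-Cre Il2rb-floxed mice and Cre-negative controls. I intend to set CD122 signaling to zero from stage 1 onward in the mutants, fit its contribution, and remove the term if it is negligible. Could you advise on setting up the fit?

Replace that zero with measured protein levels. Unlike germline deletion, which strongly depletes iNKT cells, this cross leaves counts, stages and subsets normal. It also deletes late and incompletely, with some CD122 persisting, so your fit would discard an input that was never eliminated. Stain CD122 at stages 0 through 3 and calculate (mutant − background) / (control − background) within each stage. Enter those fractions as receptor abundance, and keep the CD122 term, leaving its effect at zero receptor to be fitted from cells that really lack it.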